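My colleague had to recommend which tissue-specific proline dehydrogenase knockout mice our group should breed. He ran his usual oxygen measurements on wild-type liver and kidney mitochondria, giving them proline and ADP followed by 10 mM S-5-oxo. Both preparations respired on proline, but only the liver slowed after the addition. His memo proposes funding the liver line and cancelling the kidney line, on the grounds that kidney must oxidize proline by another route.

The memo does not justify cancelling the kidney line. Mouse kidney mitochondria can keep respiring in 10 mM S-5-oxo even when proline dehydrogenase drives that respiration, and success in liver does not validate the compound elsewhere. Tetrahydro-2-furoic acid (THFA) inhibits in both organs. Before any breeding decision, he should rerun the kidney preparation with 5 mM proline and 2 mM ADP, comparing vehicle against 2, 5 and 10 mM THFA. A graded fall, backed by a direct enzyme assay, would implicate the enzyme and keep the kidney knockout worth considering.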